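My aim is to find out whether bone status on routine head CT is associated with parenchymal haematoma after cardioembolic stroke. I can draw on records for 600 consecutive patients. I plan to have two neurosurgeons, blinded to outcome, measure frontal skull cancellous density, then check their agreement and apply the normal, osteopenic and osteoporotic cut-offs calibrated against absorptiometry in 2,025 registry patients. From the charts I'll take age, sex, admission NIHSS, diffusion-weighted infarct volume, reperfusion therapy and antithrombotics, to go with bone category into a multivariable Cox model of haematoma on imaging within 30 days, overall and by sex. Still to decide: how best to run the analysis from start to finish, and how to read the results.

Let's start with whether the cut-offs transfer. Skull bears little weight and is only a proxy for hip or spine density, but your thresholds were calibrated against absorptiometry for this measurement, so we aren't borrowing vertebral values. They do rely on comparable scan settings and a measurable cancellous layer. Acute stroke won't alter that layer, so we use the admission non-contrast scan, follow the registry protocol and avoid sinuses and focal hyperostosis. Remaining misclassification is more likely to weaken an association than create one.

Next, could patients with thin bones simply have worse strokes? They could, but we already adjust for NIHSS, infarct volume, age and treatment. Residual imbalance would have to be strongly related to both bone and bleeding to create a sizeable effect, and matching on the same variables would add little.

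We also only see haematomas when someone scans, and some patients die first. This would seriously distort the comparison if scanning or early death differed substantially by bone category. We can tabulate both, and check the result with a fixed early imaging window and cumulative incidence treating death as a competing event.

So we can proceed as planned. We define parenchymal haematoma in advance, report the intraclass correlation and weighted kappa, and average the readers' values. We fit a cause-specific Cox model from stroke onset to first detection, censoring at death, loss to follow-up or day 30. We keep age continuous, log-transform infarct volume, enter antithrombotics started later as time-varying, and check proportional hazards. Roughly 60 events, if one in ten bleeds, would support only a lean model. We report hazard ratios and intervals against normal bone, also model density continuously, and judge sex differences by an exploratory interaction test. A graded rise in hazard would support an independent association with CT-estimated bone status, without establishing causation, while a wide interval spanning one would be inconclusive.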